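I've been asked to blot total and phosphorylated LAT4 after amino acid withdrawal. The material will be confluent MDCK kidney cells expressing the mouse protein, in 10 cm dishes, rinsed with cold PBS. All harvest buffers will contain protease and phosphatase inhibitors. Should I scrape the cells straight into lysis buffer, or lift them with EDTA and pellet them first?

Phosphate loss is the obvious worry, but the inhibitors address that. What catches my eye is breaking cells amid whatever surrounds them, since anything reactive carried along can keep eating away at the target. Scraped intestinal mucosa can yield LAT4 too degraded to blot, probably because torn cells mix with mucus and digestive proteases. There, washing and releasing villi in cold EDTA repays the delay.

That explanation needs gut contents, however, and a rinsed kidney monolayer has none. Lifting the cells would have no digestive enzymes to leave behind, and their own proteases would enter the lysate either way. It would only prolong the harvest. I'll scrape on ice directly into the usual buffer and blot as normal.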